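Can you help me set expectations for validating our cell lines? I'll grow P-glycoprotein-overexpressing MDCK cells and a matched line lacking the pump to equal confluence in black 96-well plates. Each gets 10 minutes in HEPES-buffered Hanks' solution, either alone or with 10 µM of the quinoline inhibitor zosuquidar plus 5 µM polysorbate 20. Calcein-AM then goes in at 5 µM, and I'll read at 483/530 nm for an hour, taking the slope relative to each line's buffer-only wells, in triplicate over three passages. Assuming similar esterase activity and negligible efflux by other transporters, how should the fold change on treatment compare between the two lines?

The assay depends on P-glycoprotein removing calcein-AM before esterases convert it into trapped, fluorescent calcein. Your overexpressing line should therefore have a low baseline slope, while the pump-free line already loads quickly. Zosuquidar at 10 µM is far above the concentration needed to block the pump, so it should remove most of that difference, even with some loss to plastic.

One possible complication is that polysorbate 20 could increase dye entry, cause leakage or sequester the compounds in micelles. However, 5 µM is only about 0.0006%, roughly tenfold below its critical micelle concentration and well below levels that normally damage cells. It would have to change loading severalfold to obscure the comparison, and I would expect a small effect at most. Any P-glycoprotein inhibition it contributes acts in the same direction as zosuquidar.

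The quinoline ring also raises the possibility of optical interference, but it absorbs mainly in the ultraviolet, well away from 483/530 nm, and a constant background would not alter a slope. Finally, ordinary parental MDCK cells express some canine P-glycoprotein and can respond modestly to inhibition. Taking your control as truly lacking the pump, that does not apply here.

You should see a clearly larger fold change in the overexpressing line, roughly severalfold depending on expression level, while the pump-free line stays near one. The treated overexpressing cells should approach the absolute slope of the pump-free cells, so their larger fold change reflects their lower starting rate. Fit the linear portion of each trace if it bends during the hour. That pattern would validate functional P-glycoprotein in the overexpressing line.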